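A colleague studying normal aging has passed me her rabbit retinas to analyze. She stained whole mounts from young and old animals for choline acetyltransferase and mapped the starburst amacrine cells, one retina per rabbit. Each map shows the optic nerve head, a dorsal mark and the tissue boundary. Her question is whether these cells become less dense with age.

These cells crowd into the visual streak and thin out peripherally. Any mount that lost extra rim during dissection will therefore look denser while holding fewer cells, and I could mistake that for aging. I need to compare the same territory throughout.

Working at one scale, I'll locate each tissue pixel by distance from the nerve head's center and angle from dorsal. I'll unroll thin rings into centered rows in angular order, carrying densities along, squeezing out relief cuts, and leaving holes and folds as missing. Then comes the crucial part: I'll align all masks on the nerve head and average each rabbit's map only where every mask has tissue.

I can't assume old retinas lost more, so I'll compare union area minus mount area between ages and examine the edges. Older eyes may simply be larger, which this won't correct. My colleague will get whole-mount and shared-territory values, plus each map minus the young average to show local deficits. The omitted rim stays an open question.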